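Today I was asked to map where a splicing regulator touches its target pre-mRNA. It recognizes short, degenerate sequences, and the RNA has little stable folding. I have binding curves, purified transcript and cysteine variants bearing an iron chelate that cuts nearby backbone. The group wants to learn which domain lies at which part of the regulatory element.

What else will this protein bind? On bare RNA it will find many weak sites and cut at them too. I need something to occupy those sites, and dilute nuclear extract probably does that well enough to repay its scavenging.

My starting mixture will be 9% splicing-competent extract, 0.1 µM RNA and 0.9 or 1.2 µM conjugate. That is about ten proteins per transcript, because my binding curves say little about saturation amid competitors. I will include 1 mM ATP and 20 mM creatine phosphate, although their necessity is untested. Reticulocyte lysate is no substitute, since its catalase destroys the peroxide needed for cleavage.

For each normalized band, I need the intensity with conjugate divided by that with mock-conjugated cysteine-free protein, also in extract. I will treat 2 and above as strong and recheck anything from 1.2 to 2.

The size of the gain is unknown, so a buffer-only titration belongs alongside. Before interpreting the map, I must confirm that the variants still regulate splicing and that mutating the RNA site removes the cuts.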